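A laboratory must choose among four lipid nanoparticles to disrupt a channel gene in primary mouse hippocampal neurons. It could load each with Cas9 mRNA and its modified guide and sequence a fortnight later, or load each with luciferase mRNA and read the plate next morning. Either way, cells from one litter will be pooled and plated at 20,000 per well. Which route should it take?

Differences between animals will not bias either route, because every well draws on the same pool. What separates the routes is that the faster one replaces the working cargo with a convenient one. This assumes that a good vehicle is good whatever it holds. But the contents of a self-assembling particle help to determine its properties, and altering them may help one recipe while harming another.

Luciferase is a single, fairly short message, whereas the knockout depends on a long message and a small guide acting in the same cell. Should the two cargoes favour different particles, the overnight assay would select an inferior editor, and nothing afterwards would expose the error, since the alternatives would be gone.

Such reversals occur in human stem-cell-derived neurons, where even a roughly fourfold advantage with GFP does not guarantee better editing. Differences in packaging, protection or release are probably responsible. The evidence is limited, and for mouse neurons and luciferase it supplies a reason to check, without predicting the winner.

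The laboratory should take the first route, and reject no formulation merely for a weaker reporter signal. A sensible starting point, borrowed from human neurons, is 125 ng total RNA per well in 100 µL, half Cas9 mRNA and half guide by mass. Each formulation needs at least three wells at this dose and three at a lower one. Mean indel fractions are then compared at matched dose and time, together with survival, and the best candidate is retested with newly made particles on a second litter before any large purchase.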